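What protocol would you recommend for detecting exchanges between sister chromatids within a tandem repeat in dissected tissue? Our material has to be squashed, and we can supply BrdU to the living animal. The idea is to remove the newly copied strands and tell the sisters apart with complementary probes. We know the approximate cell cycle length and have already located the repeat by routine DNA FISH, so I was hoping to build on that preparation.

The essential change is to fix in **13% acetic acid/4% formaldehyde**. Routine squash fixative contains 45% acetic acid, which can cause enough DNA damage in 4–5 minutes to produce BrdU-independent hybridization. The probable cause is that exonuclease enters at acid-induced breaks on both strands. Probe then appears on the wrong sister, where it may imitate or disguise an exchange.

Mix 130 µL glacial acetic acid with 620 µL water and 250 µL 16% formaldehyde. Keep 1 mM EDTA in your solutions, leaving it out of the digestion and the rinse just beforehand.

1. Supply BrdU for a single S phase. Fly germline stem cells, which divide about every 12 hours, need 16–18 hours of feeding.
2. Let the tissue swell for 5–10 minutes in 0.5% sodium citrate.
3. Fix it in the 13% mixture for 4–5 minutes.
4. Squash it, freeze the slide in liquid nitrogen and flick off the coverslip. Dehydrate with ethanol and air-dry.
5. Rehydrate and incubate with RNase A at 37°C for 15 minutes. Postfix with 4% formaldehyde/PBS, then dehydrate and dry.
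6. Apply Hoechst 33258 at 0.5 µg/mL for 15 minutes, and deliver 5,400 J/m² of 365 nm light.
7. Rinse, then add exonuclease III at 3 U/µL for 15 minutes at 37°C.
8. Wash, soak for 10 minutes in room-temperature 50% formamide/2× SSC, and dehydrate with cold ethanol.
9. Add denatured, chilled probes to the undenatured specimen and leave at 37°C for 16 hours.

Always carry BrdU-free tissue through the same steps. It should be practically blank, while labeled chromosomes lacking an exchange should show one probe on each sister. If the control fluoresces, titrate the acid downward as far as readable spreading allows. The 13% figure comes from practice on Drosophila testis rDNA and has not been shown to be optimal, so validate it in your material.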